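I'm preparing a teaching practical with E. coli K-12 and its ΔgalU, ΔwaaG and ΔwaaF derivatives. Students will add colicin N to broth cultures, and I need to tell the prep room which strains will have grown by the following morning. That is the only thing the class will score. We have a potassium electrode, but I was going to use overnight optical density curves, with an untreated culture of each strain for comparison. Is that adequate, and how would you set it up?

An LPS mutant can look quite different in a colicin N efflux assay and in a growth assay. ΔgalU releases potassium almost like wild type and ΔwaaG does not respond in a short, low-dose run, yet both are partly sensitive by growth. That matters when someone treats the sugar supply mutant as receptor-free, or picks an efflux control from growth data. Your class will score only whether cultures grow after exposure. A growth assay tests exactly that, whatever the reason for the disagreement, so your plan is right.

1. Grow starter cultures of all four strains from single colonies, in the broth and at the temperature the class will use.

2. Dilute them to the same starting density, matching the inoculum the students will receive.

3. Split each culture in two. Add the class dose of colicin N to one half and an equal volume of its buffer to the other. Set up three wells of each, along with sterile broth blanks.

4. Read optical density at 600 nm every fifteen minutes or so, with shaking, until the hour when the students would return. Keep the whole time course, since treated ΔwaaG cultures can appear dead for about three hours before recovering.

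5. Subtract the blank and compare each treated culture with the untreated culture of the same strain. This keeps a mutant's naturally slower growth from being mistaken for inhibition. Check that the colicin inhibits the parent.

6. Repeat with fresh colonies on another day, and once in the tubes the class will use, since aeration differs between tubes and plates.

Expect ΔwaaF to be resistant, and ΔgalU and ΔwaaG to be partly sensitive, with the morning turbidity depending on your dose and timing. Leave the electrode on the shelf and write the prep room's list from the growth results.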